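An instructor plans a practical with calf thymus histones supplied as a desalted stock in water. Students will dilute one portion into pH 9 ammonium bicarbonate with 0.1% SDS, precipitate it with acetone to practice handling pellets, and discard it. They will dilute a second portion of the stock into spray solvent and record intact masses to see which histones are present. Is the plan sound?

**1. When does acetone precipitation compromise histone spectra?**

It does so when the measured histones were precipitated from basic detergent buffer. H1 becomes undetectable and +98 Da satellites appear, going by the little evidence available.

**2. Can that affect these spectra?**

It cannot, because the measured portion comes straight from the aqueous stock and never meets acetone. The precipitated portion is thrown away.

**3. Should the instructor switch to trichloroacetic acid?**

There is no need, since nothing is measured from the pellets. Keep the acetone exercise and interpret the spectra as usual.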